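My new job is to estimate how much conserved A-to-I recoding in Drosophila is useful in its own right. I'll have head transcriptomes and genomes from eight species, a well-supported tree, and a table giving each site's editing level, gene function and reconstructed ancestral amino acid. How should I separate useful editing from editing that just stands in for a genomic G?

The ancestry column invites me to read present preference from past occupancy. But having once worked doesn't make something the best option now, and never having appeared doesn't make it worse.

If I dropped edits that bring back an ancestral residue, I'd lose places where both variants are likely to function, which is exactly what useful editing needs. Meanwhile I'd keep novel edits that might be better fixed as G. My estimate could err either way.

All that restoration tells me is that G used to be acceptable. I'll keep the whole set and test the null that every site simply prefers A or G. On each path, ancestral editing must be supported by two species other than the tested one, at least one descended from that ancestor, since becoming G erases the evidence.

I'll count recoding and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw). Provided weak sites prefer A and heavier unwanted editing is removed at least as efficiently, at least N − S × Nw/Sw must prefer G. Giving those the background synonymous A-to-G rate, and the rest the nonsynonymous rate, sets a floor that I can simulate and compare with actual substitutions.

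I can't assume flies will fall below it, as even the cephalopod finding is disputed between labs. I'll see whether my answer survives changing the species, and then changing the rule for ancestral editing.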